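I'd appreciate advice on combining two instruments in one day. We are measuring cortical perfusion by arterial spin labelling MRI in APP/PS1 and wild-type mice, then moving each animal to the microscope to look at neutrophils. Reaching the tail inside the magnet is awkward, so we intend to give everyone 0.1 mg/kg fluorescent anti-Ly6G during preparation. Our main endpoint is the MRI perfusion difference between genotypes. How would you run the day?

Finish the perfusion scan before injecting anti-Ly6G, and report the deficit from that scan. Label on the way to the microscope.

Even without depleting neutrophils, this dose can increase perfusion in amyloid mice, probably by loosening cells lodged in capillaries. Wild-types have little to gain, so identical injections can narrow the real difference, whichever instrument measures it.

The low-dose evidence comes from another amyloid line, and laboratories report mixed findings. Check yours by scanning some mice of each genotype before and after antibody or isotype, then testing the genotype-by-treatment interaction.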